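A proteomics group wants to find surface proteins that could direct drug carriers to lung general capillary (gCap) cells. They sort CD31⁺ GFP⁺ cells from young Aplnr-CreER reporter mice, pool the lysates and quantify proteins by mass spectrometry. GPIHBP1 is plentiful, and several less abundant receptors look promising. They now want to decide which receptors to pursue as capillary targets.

A lysate sums the contents of its cells. Let g be a protein's mean amount per gCap cell, v its mean amount per labeled arterial or venous cell, and f the fraction of sorted cells from those vessels. The measured amount per cell is

M = (1 − f)g + fv.

Reading M as g assumes that f(v − g) is negligible. Yet Aplnr-CreER places about 4% of its labeled cells in arteries and veins, including large vessels. This only suggests a scale for f, since microscopy may miss the finest branches and purity after sorting is unmeasured.

Three consequences follow. When g = 0, M = fv, so an abundant venous receptor resembles a scarce capillary receptor. Doubling f then doubles the signal without any regulation. When g and v are similar, M hardly depends on f, so a marker shared with venules, such as Gpihbp1, cannot certify purity.

The sample is thus gCap-enriched, and assigning receptors requires lowering f.

1. Begin with viable CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ singlets.
2. Reduce the venous contribution by excluding CD157⁺ cells. Removing ACKR1⁺ cells barely alters f, because few carry GFP.
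3. Reduce arteriolar and leftover venular contributions by selecting Kit-high cells.
4. Since neither stain is validated here, set cutoffs with fluorescence-minus-one controls and save parent, selected and rejected fractions from a pilot.
5. Quantify Slc6a2, Bst1, Amigo2 and Gja5 RNA alongside Aplnr and Kit. Tighten until the first four stop declining or material becomes limiting.

For a marker absent from gCap cells, M(selected)/M(parent) approximates the relative frequency of the cells expressing it, provided their expression per cell is unchanged. Sorting on a marker breaks that condition, so rely on Slc6a2, Amigo2 and Gja5.

Finally, remeasure the receptors. Those that fall with these markers probably came from other vessels. If the markers do not fall, the receptors can be assigned only to Aplnr-lineage endothelium.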